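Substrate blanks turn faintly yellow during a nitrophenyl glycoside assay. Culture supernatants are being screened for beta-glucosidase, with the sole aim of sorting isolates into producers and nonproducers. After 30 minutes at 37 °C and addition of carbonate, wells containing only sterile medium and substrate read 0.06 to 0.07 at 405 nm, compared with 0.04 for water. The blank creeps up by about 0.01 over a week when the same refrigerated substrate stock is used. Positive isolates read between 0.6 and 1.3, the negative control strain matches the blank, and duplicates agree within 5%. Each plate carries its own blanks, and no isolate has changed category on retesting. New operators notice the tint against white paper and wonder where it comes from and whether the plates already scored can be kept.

The plates already scored can be kept, and the faint tint is normal. Nitrophenyl glycosides contain a trace of free nitrophenol and slowly hydrolyze in solution, even in the refrigerator. Adding carbonate converts that nitrophenol to its yellow form, which is easy to see against white paper. The medium may contribute a little color too.

The blanks are only 0.02 to 0.03 above water, while the weakest positive is more than 0.5 above the blank. A drift of 0.01 over a week cannot bridge that gap, and the blanks on each plate already account for it. The negative control, close duplicates and consistent retests all show that the screen is working.

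Carry on with the same method, subtracting each plate's own blank and keeping the stock cold and dark. Fresh substrate is worth making if the blank jumps suddenly or passes a working limit such as 0.1, and aliquots can be frozen at −20 °C if a batch needs to last much longer.

For new operators, one line in the protocol should settle it: "A faint yellow blank, typically 0.06 to 0.07 at 405 nm, is expected from slight spontaneous substrate breakdown and does not affect scoring."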